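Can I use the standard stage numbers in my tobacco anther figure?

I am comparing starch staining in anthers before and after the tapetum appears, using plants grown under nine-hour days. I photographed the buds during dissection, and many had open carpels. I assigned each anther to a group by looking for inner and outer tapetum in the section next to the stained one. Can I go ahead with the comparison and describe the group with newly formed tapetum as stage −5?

Yes, keep your groups and run the comparison as planned. The tapetum is the table's marker for stage −5, and you looked at it directly.

Trouble with these stages arises when someone sees unfused carpels and concludes that the anthers have no tapetum. Tobacco carpels take a long time to close, so under short days they can stay open for a couple of days after the inner tapetum becomes visible. Groups sorted by carpel appearance can then contain a mixture of anther stages.

Your assignments came from adjacent sections of the very anthers you stained. Carpel appearance played no part, so it cannot have put an anther in the wrong group. Open carpels in the photographs are no reason to move or discard samples, and you don't need to estimate bud ages for this question.

Score the starch the same way in both groups, treating anthers from one bud as subsamples. In the legend, state that stages were assigned from anther anatomy in adjacent sections, and say which tapetal layers were visible.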